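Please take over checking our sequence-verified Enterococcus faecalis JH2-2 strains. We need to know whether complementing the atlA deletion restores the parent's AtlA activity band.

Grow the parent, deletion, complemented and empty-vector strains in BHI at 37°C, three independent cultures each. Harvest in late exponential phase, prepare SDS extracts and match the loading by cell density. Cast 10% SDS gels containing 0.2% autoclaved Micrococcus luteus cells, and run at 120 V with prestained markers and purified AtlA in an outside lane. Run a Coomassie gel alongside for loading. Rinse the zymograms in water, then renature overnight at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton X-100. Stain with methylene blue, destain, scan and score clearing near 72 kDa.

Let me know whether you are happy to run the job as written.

A zymogram asks quite a lot of an enzyme: it must survive SDS, work without a separate partner, refold inside a gel and attack whatever substrate we have embedded. AtlA fits those demands well. It is a single polypeptide carrying its own glucosaminidase domain and LysM binding repeats, and Micrococcus luteus walls offer the glycan bonds it cuts. Rinsing followed by an overnight Triton incubation near neutral pH is a reasonable way to recover activity, and the purified AtlA lane will show whether that worked.

Would we extract it intact? AtlA binds the wall noncovalently, so SDS should release it, and growing cells need it for separation. In some E. faecalis strains, gelatinase trims AtlA and shifts its band, but JH2-2 is generally gelatinase-negative. We may see minor smaller products, yet the mature protein should run near 72 kDa, with the parent lane as our direct comparison.

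Could something else produce that band? Other hydrolases are present, notably AtlB, but that enzyme is considerably smaller. A protein that merely binds wall material can also exclude methylene blue and mimic clearing. The deletion and empty-vector lanes would expose any unrelated protein doing either at this position. Dye exclusion by AtlA itself would matter if we were testing a catalytic mutant, but here we are restoring the sequence-verified gene and asking whether the parental band returns.

Loading deserves a thought because the deletion strain forms long chains, which would badly distort colony counts. Optical density is less affected, and the Coomassie gel will reveal any mismatch large enough to explain a missing band. Expression from the complementing construct may also differ from the native level, but we are scoring presence and position, so the intensities need not match.

I am happy to run the job as written. I am fairly confident that the risk of a false reading is low, and the existing lanes would make the plausible failures visible.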